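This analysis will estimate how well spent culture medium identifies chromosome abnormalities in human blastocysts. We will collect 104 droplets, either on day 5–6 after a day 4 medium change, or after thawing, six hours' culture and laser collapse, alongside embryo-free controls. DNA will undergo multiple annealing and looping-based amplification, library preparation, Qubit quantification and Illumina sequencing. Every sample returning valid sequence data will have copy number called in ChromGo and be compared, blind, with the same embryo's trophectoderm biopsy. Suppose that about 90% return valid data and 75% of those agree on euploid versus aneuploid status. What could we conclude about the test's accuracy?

Suppose that the accuracy figure proved misleading despite clean controls and successful sequencing. The step to revisit would be the admission of every sample with valid data. Spent medium contains very little, often fragmented, DNA, and some droplets will hold less than one complete genome. Amplification can still turn those fragments into a library with ample mappable reads. Uneven starting coverage then appears as gains and losses, which the software reports as chromosome abnormalities. Embryo-free controls test for contamination and cannot reveal this, and Qubit offers no protection unless its reading affects which calls are accepted.

The effect could easily be large enough to matter. About 94 samples would be called, with roughly 23 disagreements. As an illustration, if a quarter were template-poor and agreed only half the time, the remainder would agree about 83% of the time. Such a fraction is plausible with collections as short as six hours, and the 10% that fail outright suggest that others lie just above the limit.

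Maternal DNA and mosaicism in the biopsy will also cause some disagreement. The former tends to give falsely euploid medium, while the latter makes the reference itself imperfect. Scarce template should instead give noisy, often multiple, false abnormalities concentrated in low-yield samples.

The supported conclusion is that this unfiltered workflow agrees with biopsy in about 75% of called samples (95% interval roughly 65–83%), or about 68% of all droplets. That figure probably blends better performance in adequate samples with unreliable calls from low-yield ones, so it should not be taken as the accuracy of the test on adequate DNA. Agreement, sensitivity and specificity should be reported by amplified DNA concentration, profile noise and collection method. A yield and noise threshold should then be fixed and checked on new samples, with those failing it reported as no result and the no-result rate stated alongside accuracy.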